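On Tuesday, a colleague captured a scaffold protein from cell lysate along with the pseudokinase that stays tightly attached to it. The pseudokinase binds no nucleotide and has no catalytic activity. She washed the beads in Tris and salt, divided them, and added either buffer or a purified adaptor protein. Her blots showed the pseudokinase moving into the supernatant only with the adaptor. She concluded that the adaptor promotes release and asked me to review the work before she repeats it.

Her reading is sound. Washing misleads when a stalled kinase holds ADP from its last phosphate transfer. If that ADP is rinsed away, added ATP skips the slow exchange that regulators control, so they look dispensable unless the beads are first reloaded with ADP and Mg²⁺. Her pseudokinase neither makes nor binds ADP, so it had none to lose. She should repeat the experiment with the same washes, normalize retained pseudokinase to bead-bound scaffold, and compare adaptor with buffer across independent preparations.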